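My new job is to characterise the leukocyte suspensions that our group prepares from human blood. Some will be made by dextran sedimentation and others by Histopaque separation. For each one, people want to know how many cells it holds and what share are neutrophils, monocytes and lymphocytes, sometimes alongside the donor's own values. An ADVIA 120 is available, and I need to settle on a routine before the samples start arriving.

This analyser tells neutrophils from monocytes by their peroxidase signal, and that signal falls in neutrophils after either of our isolations. Some land in the monocyte gate, so the report gives too many monocytes and too few neutrophils. The cells probably release some myeloperoxidase, although losing the red cells and changing the fluid might instead weaken the staining reaction. My routine will be the same either way.

Can I avoid the extra work? Gentle handling does not prevent the shift, and nearly pure granulocytes show it too. The cells hold their place in the baso channel, which reads nuclear features, but that channel cannot separate monocytes from lymphocytes. Nor can I subtract a standard amount, because the misclassified fraction is uncertain. I need to identify the cells without relying on peroxidase.

First, whenever the donor's own differential is wanted, I will run fresh whole blood before isolation.

Second, I will mix the finished suspension, note its volume and run it for the total leukocyte count. Cells changing gates leave that sum intact.

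Third, and most important, I will make a cytospin from that same suspension, dry it and apply a Pappenheim stain. I will classify several hundred cells by appearance, and go further if someone needs a precise monocyte figure, since a scarce cell type contributes few cells to the tally. The support for this approach is practical use on separated fractions, rather than a numerical comparison against the analyser.

Fourth, I will divide each cell type's tally by the number of cells examined and multiply by the analyser's total concentration. That gives the concentration of each type, and multiplying by the suspension volume gives its yield.

Every suspension's record will therefore carry a total from the ADVIA 120 and a differential from the microscope.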